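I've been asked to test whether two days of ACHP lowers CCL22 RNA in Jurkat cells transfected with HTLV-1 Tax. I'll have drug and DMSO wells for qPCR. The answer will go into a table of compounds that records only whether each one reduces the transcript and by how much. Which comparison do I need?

ACHP lowers Tax protein in transfected Jurkat cells, though experience varies by lab. If I were claiming that NF-κB links Tax to CCL22, I would check my own cells by blot and, if Tax fell, try comparing at equal protein levels.

But this table asks only what the drug does to the transcript. Any Tax loss belongs to that total effect, so matching would remove part of what I want to measure. I'll check viability, normalize to stable reference genes, and report ACHP relative to DMSO across independent replicates.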